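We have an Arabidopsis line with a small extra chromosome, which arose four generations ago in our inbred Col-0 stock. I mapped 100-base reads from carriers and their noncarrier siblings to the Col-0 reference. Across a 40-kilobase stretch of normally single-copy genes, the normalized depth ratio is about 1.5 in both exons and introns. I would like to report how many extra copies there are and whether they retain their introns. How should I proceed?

You can read this coverage at face value. Depth misleads when old duplicates have introns too divergent for short reads to align, which makes complete genes resemble retrocopies. Your chromosome arose from the reference background only four generations ago, so its introns have had no time to diverge, and their raised depth confirms that they align.

Calculate extra copies as 2R − 2, where R is the depth ratio. At 1.5, that gives one. Report one extra copy of these genes, introns included. That conclusion needs no long reads.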